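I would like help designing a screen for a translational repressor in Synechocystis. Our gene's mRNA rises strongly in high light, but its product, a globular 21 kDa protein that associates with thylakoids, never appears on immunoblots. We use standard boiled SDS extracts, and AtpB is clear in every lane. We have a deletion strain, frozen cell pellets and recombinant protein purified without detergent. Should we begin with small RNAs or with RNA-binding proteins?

First, reblot your high-light samples with and without boiling. Your case for a repressor depends on the missing band, and hot sample buffer can wipe out the signal of a membrane-associated protein even when it is small and soluble. AtpB may survive regardless. This behavior is sparsely documented, but you can check it in two days.

Disrupt wild-type and deletion pellets in the cold with protease inhibitors, and add reducing Laemmli buffer. Incubate half of each lysate at room temperature for 10–15 minutes and half at 95 °C for 5 minutes. Run equal loads together immediately, with recombinant protein handled likewise. Count only bands missing from the deletion strain.

If the protein appears only without heat, repeat the light shift using unheated samples. Protein that follows the mRNA would remove your reason for screening.

If neither preparation shows it, probe unboiled thylakoids and determine sensitivity by spiking recombinant protein into unboiled lysate. Even then, a blank could reflect rapid turnover. Seek direct evidence of poor translation, such as low ribosome occupancy, before choosing either class of repressor.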